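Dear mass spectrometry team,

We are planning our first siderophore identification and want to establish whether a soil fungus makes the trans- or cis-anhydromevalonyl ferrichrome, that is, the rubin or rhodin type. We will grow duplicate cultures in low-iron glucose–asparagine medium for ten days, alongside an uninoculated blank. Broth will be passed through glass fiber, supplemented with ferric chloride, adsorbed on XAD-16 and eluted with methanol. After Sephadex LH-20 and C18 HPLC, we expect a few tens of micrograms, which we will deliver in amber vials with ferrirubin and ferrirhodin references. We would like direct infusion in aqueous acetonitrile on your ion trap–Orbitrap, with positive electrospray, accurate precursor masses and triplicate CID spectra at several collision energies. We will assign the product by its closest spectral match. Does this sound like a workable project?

A mass spectrometer reports the mass-to-charge ratios and abundances of ions, so the project depends on whether double-bond geometry changes either. Ferrirubin and ferrirhodin have the same formula, peptide ring and connectivity, differing only in the configuration of their three anhydromevalonyl groups. Their precursor masses are identical at any resolving power.

Several practical worries can be set aside. Tens of micrograms is ample for electrospray, the uninoculated blank covers compounds from the medium and resin, and the purification should remove most salts and excess iron. Accurate mass, the iron isotope pattern and fragmentation should place the product convincingly within this isomeric group.

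Fragmentation is much less likely to identify the member. Both complexes should break at the same bonds and give fragments of the same masses. Geometric isomers sometimes differ in fragment intensities, for example through easier water loss or lactone formation from the cis form, but ion trap CID heats ions gradually, and these stable iron complexes may isomerize before breaking. Any remaining difference could be comparable to variation from ion population or co-isolated material. The references would show whether a difference exists, but cannot create one. Meanwhile, a closest-match rule always names a winner, even when the spectra differ only by noise or the fungus makes a mixture. A ferrirhodin producer could thus give essentially the result expected of a ferrirubin producer.

There is consequently a substantial risk of an arbitrary assignment, and direct infusion seems more likely than not to be inconclusive. The one change needed is to assign geometry by chromatographic retention, which responds to molecular shape in solution, using the existing C18 method coupled to the spectrometer. Conditions should first resolve the two references, after which the isolate is run alone and co-injected with each. It should merge with one and separate from the other, with accurate mass and CID confirming the compound class. In that form, the project is very likely workable with the material available.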